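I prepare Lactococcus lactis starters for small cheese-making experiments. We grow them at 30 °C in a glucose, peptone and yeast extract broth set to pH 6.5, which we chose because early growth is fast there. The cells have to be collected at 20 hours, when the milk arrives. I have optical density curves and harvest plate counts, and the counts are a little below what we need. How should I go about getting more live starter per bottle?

Choose the starting pH by how many cells are alive at 20 hours. Lactococcus turns glucose into lactic acid, so broth that begins at the best pH for growth soon falls far below it. The cells then stop dividing and wait in acid until you collect them. A higher start may slow early growth yet leave more survivors.

1. Adjust portions of cooled, autoclaved broth to pH 6.5, 7.5, 8.0, 8.5 and 9.0 with NaOH. Doing this after autoclaving avoids heating glucose in alkali.
2. Bring them to equal volumes, filter-sterilize, and inoculate equally.
3. At 20 hours, record the pH and plate serial dilutions. CFU/ml equals colonies × dilution factor ÷ ml plated.
4. Do this on three separate days and keep the start with the highest count. Optical density cannot decide this, since dead cells also scatter light.

Haemophilus influenzae can yield severalfold more live cells overnight from pH 9.0 than from near neutral, but your organism may have a lower ceiling or gain little. Confirm also that the winning starter acidifies milk normally.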